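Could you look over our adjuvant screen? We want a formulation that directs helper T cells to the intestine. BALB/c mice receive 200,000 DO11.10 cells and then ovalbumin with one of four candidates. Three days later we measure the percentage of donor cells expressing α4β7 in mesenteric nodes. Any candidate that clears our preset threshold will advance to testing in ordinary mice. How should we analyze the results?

A quick pass-or-fail call could credit an adjuvant with gut homing that partly comes from your transfer size. With OT-II cells and intraperitoneal ovalbumin plus poly(I:C), 50,000 to 200,000 precursors yield a larger day 3 α4β7+ fraction than 5,000, although competition for priming would predict a smaller one. The excess is gone by day 5, and neither CXCR5 frequency nor relative egress detectably shifts.

The mechanism is unknown and the evidence covers one receptor and regimen, so test your own system before applying the threshold.

1. For each candidate, give 5,000, 50,000 or 200,000 cells, holding immunization constant.
2. Stain mesenteric nodes on days 3 and 5, since a late check alone can miss the effect.
3. Subtract the 5,000-cell percentage from each larger dose's percentage, and put confidence intervals on the differences.
4. Screen at the lowest dose that supplies adequate events.

If a formulation passes only on day 3 after a large transfer, report that result as dose-dependent. It may not hold in ordinary mice.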